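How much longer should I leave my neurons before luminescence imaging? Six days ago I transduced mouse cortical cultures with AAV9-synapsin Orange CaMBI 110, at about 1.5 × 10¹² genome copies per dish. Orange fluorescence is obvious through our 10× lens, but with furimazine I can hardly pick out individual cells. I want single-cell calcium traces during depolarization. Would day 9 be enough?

You may already have waited too long. Look at the fluorescence under high magnification. When this sensor is overexpressed it gathers into puncta, and those cells keep fluorescing while giving little bioluminescence and no stimulus response. If you see puncta, start a fresh culture and image earlier, or try less virus. Only faint, evenly filled cells justify another day.

Next time, aim for day 4 after transduction. At your dose, aggregation can be widespread a day later. The exact day is not firmly established, so track the punctate fraction from day 3 and stagger transductions for spare sessions. Start when fluorescence is diffuse and a sister dish's luminescence rises with about 30 mM final potassium.

Get your extra photons from the setup. Use a high-aperture 40× objective, no emission filter, 2×2 binning and 2-second exposures, with 100 µM furimazine.

Even on day 4, remove punctate cells by appearance before looking at responses, and state what fraction you removed. Leaving them in drags the average down.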